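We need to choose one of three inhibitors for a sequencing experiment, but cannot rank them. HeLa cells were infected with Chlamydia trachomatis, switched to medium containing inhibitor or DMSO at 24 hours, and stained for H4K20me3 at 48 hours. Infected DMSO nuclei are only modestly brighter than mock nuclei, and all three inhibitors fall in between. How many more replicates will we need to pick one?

A likely contributor is the switch at 24 hours. Fresh medium alone partly suppresses late hypermethylation. Your DMSO comparison is valid, but you may be ranking inhibitors within a narrowed range, and your plate has no untouched wells to show it. Try recovering that range before adding replicates.

1. Set up each inhibitor, vehicle, untouched, and fresh-medium-only conditions in infected and mock cultures. With three inhibitors, triplicates take 36 wells. Keep volume, cell density, and feeding times constant.
2. Work out each dose as well volume × target concentration / (stock concentration − target concentration). Reaching 25 µM in 500 µL takes 1.25 µL of 10 mM stock.
3. At 24 hours, take about 100 µL from the well, mix in the stock, pipette it back, and rock. Give vehicle wells equal solvent the same way. If an inhibitor requires replacement, refresh its vehicle too and retain the untouched wells.
4. At 48 hours, measure single nuclei, excluding DAPI-positive inclusions. Record intensities and the percentage above twice the uninfected mean for that condition.
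5. Verify that untouched infected cells are hypermethylated. Their difference from fresh-medium wells is the signal lost to feeding. Their difference from vehicle wells shows whether the new dosing preserves the phenotype, which is expected but not established.
6. Compare each inhibitor with vehicle, and measure inclusion fluorescence or infectious progeny. An inhibitor that slows Chlamydia can rank first without acting on chromatin, and your sequencing would then largely describe a weaker infection.
7. Repeat with independent infections, and plan replication from those differences and their variability. Required numbers scale roughly with (standard deviation / difference)², so even a partial loss of signal is expensive.

If untouched wells also respond weakly, feeding is not the whole explanation. Check bacterial load and staining before committing samples to sequencing.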